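## Late harvests can be worse

In pooled screens of human leukemia cells that constitutively express a cytosine base editor, average C-to-T editing falls and replicates agree less from about three weeks after library infection, even with coverage maintained. It is unsafe to assume that permanent edits mean editing can only rise or plateau. Harvesting late, or pooling every later timepoint, can bring in your least reproducible data.

## Choose the window by time course

Infect two replicates separately and passage them above starting coverage. Freeze pellets every three or four days, including days 10, 14 and 17. Compare mean editing, replicate correlation at target positions 4–8, and correlation between days. Exclude late harvests where editing or agreement falls.

A workable way to combine the data is to remove guides with fewer than 100 reads in any sample, then sum each guide's reads across the stable days within each replicate. Recheck agreement before summing the replicates, since serial harvests of one culture are not independent replicates. In this system, days 10–17 agree closely, and their pooled reads give replicate correlations of roughly 0.9.

## Why editing can fall

Edits are inherited, so the edited fraction depends on which cells multiply as well as on new editing. High coverage limits drift but does not prevent selection.

Editor toxicity is one possible explanation for the decline. Another is that subclones with weak or silenced editor expression expand for unrelated reasons, in which case a less toxic editor might not help. Choosing the window by time course works under either explanation.

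## Check a different system

Sequence two replicates at about day 14 and at your latest intended harvest, comparing mean editing and replicate correlation. If either falls, sequence the intervening pellets and pool only the stable days; if both hold, keep the late harvest.

## Where this applies

The decline occurs in K562 cells with the lentivirally expressed APOBEC editors BE4GamRA and FNLS acting on integrated synthetic targets. It is untested in other cell types, clonal or continuously selected lines, inducible or adenine editors, endogenous loci and phenotypic screens. In those settings, treat late decline as a risk and the dates as starting values.

By default, plan around days 10–17, collect a time course as you passage, and pool the stable window's reads, leaving out later harvests.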